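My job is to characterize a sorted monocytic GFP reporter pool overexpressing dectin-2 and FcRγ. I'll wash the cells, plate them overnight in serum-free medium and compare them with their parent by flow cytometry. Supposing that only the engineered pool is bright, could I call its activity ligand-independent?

I'd be assuming that washing removes every source of stimulus. But a sample that carries its own input stays treated, and its baseline reads high. Some rhinoceros stem cells differentiate without a second dose of growth factor, possibly because the first has already supplied enough.

My washed cells still wear high-mannose glycans, and still contain earlier GFP. I could easily count a binding response as spontaneous.

So no: self-recognition, amplified by FcRγ, is the better hypothesis. I'll allow 48 hours in 25 mM mannose, with galactose and no-sugar controls, then 16 hours of mock stimulation. Dimming unique to mannose would support it, if dectin-1 still works. And because a brighter, lower-EC50 pool can transmit less information, I'll measure dose discrimination against receptor-only cells.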